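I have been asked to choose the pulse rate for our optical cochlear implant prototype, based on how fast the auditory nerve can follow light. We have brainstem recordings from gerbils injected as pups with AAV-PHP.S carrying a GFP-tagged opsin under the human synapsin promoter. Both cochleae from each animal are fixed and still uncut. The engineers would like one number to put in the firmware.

Before choosing a rate, I need to know which cells received the opsin. Despite the neuronal promoter, most inner hair cells (IHCs) may express it after neonatal injection. Light could then drive the nerve through cells that many implant users lack.

Thin mid-modiolar sections would show too few IHCs to tell. I will decalcify and cut 220 µm vibratome sections perpendicular to the modiolus, keeping one per turn with the IHC row and its neurons. I will stain for GFP, calretinin for IHCs and parvalbumin for neurons, then clear and collect confocal stacks. IHCs count as positive above the non-neural background mean plus two standard deviations. I also need total and positive densities of both cell types, compared with untreated animals.

If IHCs are positive, I will request recordings from injected ears whose IHCs have been ablated with kanamycin. Limited adult evidence points to neurons as the main source, but timing may differ. The firmware number should wait until I have compared thresholds, amplitudes, latencies and rate following.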